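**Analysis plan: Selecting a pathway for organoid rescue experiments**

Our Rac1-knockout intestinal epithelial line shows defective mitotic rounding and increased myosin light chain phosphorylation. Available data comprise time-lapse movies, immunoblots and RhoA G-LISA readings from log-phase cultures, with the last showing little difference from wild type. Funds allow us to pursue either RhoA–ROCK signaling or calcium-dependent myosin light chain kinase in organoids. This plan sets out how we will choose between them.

Each G-LISA reading arises by pooling cells from every stage of the cycle, with G2 cells in the minority. Rac1 loss can activate RhoA in just that minority. With activity otherwise equal, a k-fold rise in a fraction f yields roughly 1 + f(k − 1), so a hypothetical doubling in 12% of cells would read as 1.12. Choosing from the existing readings could therefore eliminate the correct pathway, and we will first obtain measurements by phase.

**Samples.** Each genotype will supply an asynchronous vehicle culture, a G1/S culture and a G2 culture, all finishing together at matched subconfluent density in unchanged serum. G1/S arrest will use two 16–18 hour blocks with 2 mM thymidine, separated by 8–9 hours. G2 arrest will use about 9 µM RO-3306 for 16–20 hours. A DNA content pilot will establish the shortest nonlethal exposures that enrich both lines similarly. We will lyse on ice directly from the block, because the genotypes may progress at different speeds once released.

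**Quality criteria.** Matched blots must show cyclin E enrichment at G1/S, cyclin B1 with little phospho-histone H3 in G2, and minimal cleaved caspase 3.

**Comparisons.** The primary outcome will be knockout versus wild-type RhoA activity in G2, at equal protein, across at least three independent experiments. We will report the other conditions alongside it, since the G2 expectation rests on sparse evidence from another tissue. Total RhoA and the ratio of phosphorylated to total myosin light chain will accompany each value.

**Decision.** We will select RhoA–ROCK if activity is reproducibly elevated in a matched fraction and Y-27632 improves rounding. Rescue must hold in unsynchronized divisions to guard against an arrest artifact. Blebbistatin at 5 µM will test myosin dependence separately. If no fraction differs and ROCK inhibition fails, myosin light chain kinase will take priority.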